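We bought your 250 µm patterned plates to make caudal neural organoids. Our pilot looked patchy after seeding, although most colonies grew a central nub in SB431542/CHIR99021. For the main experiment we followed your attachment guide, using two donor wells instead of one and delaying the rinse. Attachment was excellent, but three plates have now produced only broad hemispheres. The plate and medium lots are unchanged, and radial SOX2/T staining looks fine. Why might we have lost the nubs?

The likeliest cause is that the islands are now full when induction starts. Doubling the donor wells and delaying the rinse both increase loading, and a confluent colony tends to thicken across its whole width instead of pushing up only in the center. Your patchy pilot was probably closer to the right density, so add SB431542/CHIR99021 when most islands are at least half covered but still show bare matrix. Radial SOX2/T patterning usually appears in domes too, so the staining suggests induction is working but doesn't rule out crowding.

I would run one plate at roughly 0.5, 1, 1.5 and 2 times the pilot input, each with the original and delayed rinse. If you didn't count the pilot, harvest a similarly confluent donor well to estimate it. Keep the dissociation method, ROCK inhibitor exposure and induction timing as in the pilot. Fix a well per condition at induction and record coverage and nuclei per island, as that gives you a target you can reproduce. The best coverage isn't well defined, so choose by nub frequency and height on day 3. Below confluence, more cells tend to give longer nubs. Any early photographs offer a quicker check, since full islands at induction in the new plates, even as flat monolayers, would support this explanation.

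If lower loading brings back nubs but leaves many islands empty, keep the longer attachment with fewer cells. Break up large clumps, remix between wells, and let the plate settle on a level surface for 10 to 15 minutes before moving it. If islands start well but fill completely, shorten the wait before induction.

If even subconfluent islands give hemispheres, look next at the donor cultures, since confluence and passage affect growth. Use cells at about 70 to 80% confluence, or thaw a vial near the pilot's passage. Then try fresh CHIR99021 and SB431542 aliquots, plus FGF if you use it, as stocks can deteriorate within a lot.

The existing hemispheres are unlikely to develop normal nubs, so keep some for comparison and hold the next full experiment until the test plate protrudes.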